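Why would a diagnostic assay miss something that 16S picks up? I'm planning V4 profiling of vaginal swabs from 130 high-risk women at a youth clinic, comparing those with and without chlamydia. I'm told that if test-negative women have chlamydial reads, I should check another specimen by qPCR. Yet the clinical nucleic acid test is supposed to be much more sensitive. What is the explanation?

The cause is unsettled. Detection generally depends on what a swab collects as well as on the assay's limit, but sampling has not been established as the explanation here.

What is known, from a limited number of women, is that 16S reads in high-risk patients can disclose real chlamydial DNA after a negative Aptima Combo 2 result. Cross-talk between libraries cannot account for a second specimen being positive too.

So preserve the reads, run chlamydial qPCR in triplicate on a separate swab from each such woman, and reassign those confirmed from controls to positives.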